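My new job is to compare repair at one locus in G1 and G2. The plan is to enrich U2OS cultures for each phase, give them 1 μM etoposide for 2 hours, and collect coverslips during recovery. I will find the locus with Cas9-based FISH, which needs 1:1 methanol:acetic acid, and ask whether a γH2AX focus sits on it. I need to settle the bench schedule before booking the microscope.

An empty locus will be read as repaired, so I cannot afford to lose foci in processing. After damage this mild, acid ahead of the antibodies wipes out nearly all γH2AX foci. Both phases could look fully recovered. Staining that is already complete withstands the same treatment, even without crosslinking.

That makes this a two-day job. On day one, I give each coverslip 5 minutes in −20°C methanol, rinse three times in PBS, block with 1% BSA at 37°C for an hour, and leave it in primary at 4°C overnight. On day two, it gets an hour of secondary at room temperature, and only afterward 20 minutes in fresh acid mixture at −20°C, three rinses and FISH.

Contrast could drop to a third at worst, so I will choose one threshold from finished slides for both phases. Since other groups' experience is mixed, I will pilot methanol only, acid then antibodies, and antibodies then acid on treated and untreated cells. If the last keeps its counts through FISH, I will book the time course that way.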